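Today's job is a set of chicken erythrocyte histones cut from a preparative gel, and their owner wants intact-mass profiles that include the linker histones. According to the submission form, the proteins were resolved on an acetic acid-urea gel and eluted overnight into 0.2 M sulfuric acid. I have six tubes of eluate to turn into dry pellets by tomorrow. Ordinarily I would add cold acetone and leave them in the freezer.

A snap verdict of "gel-eluted histones, so no acetone" would change this protocol for no reason. Missing H1 and +98 Da satellites are hazards of precipitating from basic SDS eluates, where base probably turns acetone into reactive products. That is when I would reach for 25% trichloroetic acid's proper role as the first precipitant, meaning trichloroacetic acid before any acetone wash. These tubes contain dilute sulfuric acid and came from a gel without SDS, so that concern does not apply. I am going ahead with my normal acetone precipitation and will dry the pellets thoroughly.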